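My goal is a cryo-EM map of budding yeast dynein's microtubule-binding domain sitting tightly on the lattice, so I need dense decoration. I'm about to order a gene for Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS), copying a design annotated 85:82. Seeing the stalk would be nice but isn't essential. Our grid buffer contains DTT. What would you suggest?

Order Dyn1 3097–3220 instead, set directly between 23 residues of the outgoing SRS helix and 29 of the returning one, with the SRS globular body intact. The design you're copying is misannotated. It is four residues longer than the true 85:82 fragment, which shifts the stalk helices into the weak 89:82 register. Its microtubule affinity is about a ninth of the graft's, a poor start for dense decoration, and it recruits the partner She1 less well too.

If the stalk becomes essential, use 3019–3309 with a K3077C/A3250C disulfide, since the shorter boundary alone gets you only partway. For that sample, omit DTT and all other reductants. The graft can stay in your present buffer.

Is this certain to give the state you want? You can rely on the graft binding more tightly than your original design. Its strong-binding conformation is likely, but is inferred from binding, and replacing the stalk may also alter folding or access to the domain. Tight binding is what decoration needs, so prepare your first grids with the graft.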